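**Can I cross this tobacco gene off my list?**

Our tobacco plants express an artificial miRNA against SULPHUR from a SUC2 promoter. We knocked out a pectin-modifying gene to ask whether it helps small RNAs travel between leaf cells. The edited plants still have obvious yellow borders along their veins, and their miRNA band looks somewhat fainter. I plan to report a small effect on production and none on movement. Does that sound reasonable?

**Best answer**

Reporting normal movement could dismiss a real transport gene. Yellow vein borders partly reflect RNA that enters the phloem through primary plasmodesmata and unloads in young leaves, so they can survive defects in secondary plasmodesmata. The faint band settles nothing either, because movement mutants can also contain less amiRNA.

Express the amiRNA from ATML1, or an equivalent promoter that you have verified as epidermis-specific in tobacco. Bleaching then requires passage across secondary plasmodesmata into the green mesophyll. Cross the same single-locus insertion into edited and unedited backgrounds, and compare the chlorotic fraction of leaf area, looking for partial regreening.

Next, divide mesophyll amiRNA by epidermal amiRNA in each background. A lower ratio in the knockout suggests impaired movement, especially if a hemizygous reporter control keeps the normal ratio. Require unchanged AGO1 loading, and check whether the target remains silenced in epidermal peels.

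The supporting evidence is limited and comes from Arabidopsis. Validate your line by checking that mesophyll-expressed P19 reduces bleaching while binding-defective P19 does not.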